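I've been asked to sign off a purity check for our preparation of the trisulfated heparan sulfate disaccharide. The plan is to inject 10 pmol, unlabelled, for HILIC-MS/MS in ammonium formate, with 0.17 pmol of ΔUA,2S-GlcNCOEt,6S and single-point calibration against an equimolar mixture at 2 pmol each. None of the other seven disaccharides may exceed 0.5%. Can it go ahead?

We would be counting trace contaminants in a vial holding a second chemical, itself much like one of them. The detector cannot tell which bottle a signal came from, so anything the additive supplies gets charged to the product.

Our threshold is 0.05 pmol, and the standard, at over three times that, is a one-carbon homologue of ΔUA,2S-GlcNAc,6S. That entry could read high and fail a good batch.

I can't sign yet. Background from the standard, possibly an impurity of its own, can keep this one disaccharide unmeasurable below about 0.25 pmol, five times our threshold. I'll first inject replicates of the standard alone. Using analyte-to-standard area ratios, R, I'll calculate amount as 2 pmol × (R_sample − R_blank)/(R_calibrant − R_blank), treating it as semi-quantitative. If replicate 0.05 pmol standards don't stand clear of the blank, I'll reduce the spike or change its lot before judging the batch.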